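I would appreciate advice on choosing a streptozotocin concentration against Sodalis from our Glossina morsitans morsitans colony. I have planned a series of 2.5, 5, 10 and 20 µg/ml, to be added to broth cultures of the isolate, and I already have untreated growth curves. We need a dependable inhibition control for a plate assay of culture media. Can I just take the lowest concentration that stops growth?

Run your series with equal inocula in replicate microaerophilic cultures, and take the lowest concentration that consistently prevents growth. Include drug-free and uninoculated wells, read them once the drug-free cultures have grown, and extend the range if it misses the endpoint.

These concentrations cause trouble when fed to breeding tsetse, whose ovaries atrophy even with Wigglesworthia unharmed. That work calls for continuous feeding at 0.5 µg/ml. Your drug goes only into broth, where there is no fertility to protect, so bacterial inhibition is the correct criterion.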